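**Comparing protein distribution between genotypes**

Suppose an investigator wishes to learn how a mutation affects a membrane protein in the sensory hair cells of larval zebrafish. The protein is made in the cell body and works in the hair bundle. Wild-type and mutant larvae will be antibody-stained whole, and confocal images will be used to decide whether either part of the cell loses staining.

First establish that the stain detects the faintest relevant compartment in wild type. A region that starts out blank cannot register a loss, however bright its neighbors are. Cdh23 illustrates this. A fluorophore-conjugated secondary labels its bundle pool but misses its cell-body pool, concealing the sharp drop in cell-body staining in myo7aa mutants.

That pool becomes visible when the primary is followed by biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide, with washes between them. The enzyme deposits many fluorophores near each bound antibody.

Whether other proteins have similarly hidden pools is not established. For a new target, stain wild type both ways with one primary, alongside target-deficient and no-primary controls. Signal that persists in the controls means specificity must be resolved first. A compartment that stays dark both ways permits no conclusion about loss.

If the two methods show the same pools, keep the conjugated secondary. If a pool appears only after amplification and falls in the controls, compare genotypes there with identically developed amplified stains, without converting brightness into fold changes in protein.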